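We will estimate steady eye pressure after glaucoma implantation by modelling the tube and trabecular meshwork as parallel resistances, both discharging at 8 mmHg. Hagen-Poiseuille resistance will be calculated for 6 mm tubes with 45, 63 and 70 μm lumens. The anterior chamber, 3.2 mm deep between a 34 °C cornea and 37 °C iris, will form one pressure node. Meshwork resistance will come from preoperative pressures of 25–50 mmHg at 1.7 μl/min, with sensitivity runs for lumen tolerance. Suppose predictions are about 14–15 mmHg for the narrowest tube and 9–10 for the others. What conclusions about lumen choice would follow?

Let's see what sets the predicted pressure. It is outlet pressure plus flow times the combined resistance. With viscosity near 0.7 mPa·s, the tubes contribute roughly 5.2, 1.4 and 0.9 mmHg per μl/min, against 10–25 for the meshwork. Putting those in parallel reproduces the predictions, with the tube carrying most of the flow.

Could one pressure node hide something caused by convection? A 3 °C difference changes density by about 1 kg/m³, which over 3.2 mm gives roughly 0.03 Pa, or 0.0002 mmHg. Viscous drops across the open chamber are also negligible. We would need an effect thousands of times larger to matter, so removing convection altogether would leave the same answer.

Lumen tolerance counts for more because resistance follows the inverse fourth power of diameter. An error of 2 μm at 45 μm moves pressure by roughly 1 mmHg. Our sensitivity runs cover that, and it will not close a gap of about 5 mmHg.

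The 8 mmHg outlet sets the floor. Even a tube with no resistance would give 8, so predictions of 9–10 cannot themselves establish safety from hypotony. If the outlet were near zero early after surgery, the wider tubes would give roughly 2 mmHg and the narrowest about 8–9. Scarring would raise all three. This limits the absolute values but preserves their order.

We can conclude that, at the stated outlet pressure, 45 μm gives mid-teens pressure across the preoperative range and the best reserve against hypotony. The 63 and 70 μm tubes lower pressure by a further 4–5 mmHg or so, suiting a lower target but relying more on downstream resistance. Going from 63 to 70 μm gains less than 1 mmHg. The lumped model is adequate for that comparison.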